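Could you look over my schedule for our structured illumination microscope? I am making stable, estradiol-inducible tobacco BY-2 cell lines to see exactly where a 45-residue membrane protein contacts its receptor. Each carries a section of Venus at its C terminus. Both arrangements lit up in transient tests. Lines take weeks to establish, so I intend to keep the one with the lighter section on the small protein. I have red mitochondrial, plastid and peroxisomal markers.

Keeping the lighter tag and spending your time on resolution is what nearly everyone would do. However, sharper images cannot recover an organelle that the fusion fails to reach. Either Venus section could obstruct targeting on 45 residues, and your two arrangements may be glowing in different compartments.

First, put both arrangements with each of the three markers. You can compare those six combinations transiently, with negative and single-color controls, before committing to lines.

Second, build N-terminal versions of the small protein and repeat the comparison. Look for basic residues beside its transmembrane segment, as a neighboring tag may interfere with them.

Third, run an estradiol series in the lines, starting at the weakest induction you can image. Structured illumination tempts people to push expression, which can add locations or produce aggregates.

Carry every configuration with a distinct pattern forward, score it separately in three experiments, and seek antibody confirmation with untagged protein. How often compartments get missed is poorly known, so this comparison is how you find out for your pair.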